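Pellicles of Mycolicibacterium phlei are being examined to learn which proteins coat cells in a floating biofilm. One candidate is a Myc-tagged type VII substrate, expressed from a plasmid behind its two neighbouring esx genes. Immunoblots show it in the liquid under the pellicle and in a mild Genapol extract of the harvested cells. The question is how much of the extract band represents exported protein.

Write the extract signal as E = S + B, where S is exported, cell-bound protein and B comes from leakage or nonspecific extraction. A control gives E′ = S′ + B′. With comparable backgrounds, E − E′ = S − S′, which equals S only when S′ is zero.

Released protein appears nowhere in this equation, so an empty supernatant cannot establish that condition. A secretion motif mutation can abolish release while leaving S′ close to S. The difference then approaches zero however much protein was exported.

The control must therefore remove S itself. The better-supported candidate is deletion of both upstream esx genes, retaining the promoter, ribosome-binding site and unaltered tagged substrate. That choice is empirical and rests on one protein, so test it by blotting cells, liquid, extract and extracted pellet. Require clear cellular signal with none in liquid or extract. Check that lysis and native surface markers match between strains. If the control makes less substrate, B′ may underestimate B, so treat the difference as approximate. Confirm exposure by staining intact cells.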